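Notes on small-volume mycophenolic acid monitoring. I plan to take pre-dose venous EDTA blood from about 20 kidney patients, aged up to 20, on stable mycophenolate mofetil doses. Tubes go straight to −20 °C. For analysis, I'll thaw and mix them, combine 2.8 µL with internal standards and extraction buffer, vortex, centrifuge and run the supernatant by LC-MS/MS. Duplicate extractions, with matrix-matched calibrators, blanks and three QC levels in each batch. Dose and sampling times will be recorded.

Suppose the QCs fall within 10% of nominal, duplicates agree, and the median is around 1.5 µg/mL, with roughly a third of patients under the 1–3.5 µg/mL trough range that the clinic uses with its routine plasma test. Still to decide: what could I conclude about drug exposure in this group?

The wrong answer to guard against is that a third of these patients are underexposed. Good QCs and duplicates show that the method measures mycophenolic acid accurately in the calibrators' matrix, which is whole blood. They cannot test the final step, in which that number is compared with a range defined for plasma.

The comparison would hold only if blood cells contained about the same concentration as plasma. Mycophenolic acid is roughly 97–99% bound to albumin and enters red cells very little, so the cells mainly dilute it. Freezing lyses them, and mixing yields a concentration of approximately the plasma value multiplied by one minus the haematocrit. At haematocrits of 0.30–0.40, readings will be about 30–40% below plasma values. Neither internal standards nor matrix matching removes this difference, because the blood really does contain less drug per millilitre.

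This effect is both expected and large enough to change the interpretation. At a haematocrit of 0.35, the median of 1.5 µg/mL corresponds to roughly 2.3 µg/mL in plasma, and the clinic's range becomes roughly 0.65–2.3 µg/mL in blood. A patient reading 0.8 would be within range at about 1.2, while one reading 2.8 would be above it at about 4.3. Haematocrit varies considerably among kidney patients, so a single conversion factor would still misclassify some.

The group's typical trough is therefore probably well within the plasma range, and fewer than a third are likely to be truly low, with some possibly high. Doses should not be raised on these uncorrected results. Each value should be divided by one minus that patient's same-day haematocrit, and the conversion checked against paired samples run by the routine plasma test. That plasma must be separated before freezing, since it cannot be recovered from thawed blood. Even corrected troughs give only a rough indication of exposure across the dosing interval.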